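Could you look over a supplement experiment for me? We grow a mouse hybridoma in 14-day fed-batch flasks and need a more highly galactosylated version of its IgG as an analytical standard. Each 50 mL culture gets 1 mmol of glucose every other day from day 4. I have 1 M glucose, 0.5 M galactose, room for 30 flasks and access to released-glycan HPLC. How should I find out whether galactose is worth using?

Most people would spike in a few millimolar galactose and leave the feed alone. That can make a useful sugar look inactive, possibly because it remains scarce beside glucose. Make galactose part of the sugar ration instead.

For a molar fraction f, give f × 1 mmol of galactose and (1 − f) × 1 mmol of glucose at every feed. Run triplicates at 0, 10, 21, 42 and 83%. At 42%, that means 0.84 mL of your galactose stock and 0.58 mL of glucose stock. Equalize volumes with sterile water.

Follow residual glucose, viability and osmolality. If glucose runs out, lower f, since topping up changes the ratio you are testing. Pick the smallest fraction that raises galactosylation enough at acceptable titer, and confirm it under pH control.

This has not worked uniformly across laboratories, so check it in your hybridoma. Use twelve spare flasks for the same galactose doses and schedule on top of full glucose. Existing evidence confounds ratio with dose and timing, and those flasks will show whether withholding glucose matters.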